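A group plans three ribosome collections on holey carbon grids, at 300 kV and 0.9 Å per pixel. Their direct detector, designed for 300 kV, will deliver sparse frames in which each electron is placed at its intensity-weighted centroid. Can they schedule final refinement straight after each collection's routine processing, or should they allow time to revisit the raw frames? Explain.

Representing a patch of signal by its weighted mean is risky when many patches have a faint, one-sided tail, because the tail carries the mean away from the origin. This happens when such a detector is run at 120 kV. Events of five or more pixels become common, probably through backscattering, and they are better placed at their brightest pixel, or better still spread evenly over their footprint.

This group, however, will work at the design voltage. Large events are then a small minority, and treating them separately brings little benefit, while spreading every event is worse than using centroids. They should count by centroid as planned and schedule refinement directly after routine processing.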